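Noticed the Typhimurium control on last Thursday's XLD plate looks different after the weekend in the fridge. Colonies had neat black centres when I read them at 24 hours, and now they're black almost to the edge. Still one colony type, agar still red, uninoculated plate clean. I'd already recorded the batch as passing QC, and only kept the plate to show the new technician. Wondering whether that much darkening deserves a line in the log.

No, that darkening is normal and my QC pass stands. Typhimurium produces hydrogen sulphide, which reacts with the iron in XLD to form a black precipitate. That carries on building up while the plate cools, so black centres commonly spread towards the edge by the time a stored plate comes out again.

The reading that counts is the one I made at 24 hours, when the colonies were typical. One colony type, red agar and a clean uninoculated plate give me no reason to revisit it or add to the log.

I can still show the new technician this plate, explaining that it's blacker than it was at reading time. For a better example, I'll streak a fresh one the day before and photograph it at 24 hours to keep as a bench reference.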